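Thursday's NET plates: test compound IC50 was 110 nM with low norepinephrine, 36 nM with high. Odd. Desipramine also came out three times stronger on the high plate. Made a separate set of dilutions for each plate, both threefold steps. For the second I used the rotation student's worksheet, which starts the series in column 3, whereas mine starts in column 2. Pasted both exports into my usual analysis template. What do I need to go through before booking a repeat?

Check the column mapping first, because a one-column offset in a threefold series gives exactly a threefold error. Your 110 to 36 nM shift matches that, and desipramine moved by the same factor. Higher norepinephrine should make a competitive inhibitor like desipramine look weaker, so this is unlikely to be pharmacology.

Direction matters, though. If the series runs from high to low, left to right, starting in column 3 puts more drug in each well than your template assumes, so compounds look threefold stronger, as you saw. If it runs from low to high, the offset would make them look weaker and cannot be the explanation.

Put the worksheet, raw export and template side by side, assign the true concentration to each column, and refit. Check the controls too: whatever was in column 2 may have been read as your top dose, and the last dilution may have landed in a column treated as vehicle or blank. That would distort normalization, so refit from raw counts instead of simply multiplying by three.

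If the mapping turns out to be right, compare top concentrations, stocks and transfer volumes between worksheets, since separate dilutions are the next suspect. Then check that the low plate stayed within linear uptake and that each plate used its own background wells.

I'd expect the corrected value to be about 108 nM, essentially unchanged. Before calling that noncompetitive, note that desipramine would also be unchanged. Compare both norepinephrine concentrations with your Km, because if both were well below it, even a competitive inhibitor would barely shift. Slow dissociation after preincubation can also hide competition.

A confirmed mapping error needs only a documented reanalysis to rescue Thursday's data. If you repeat for mechanism, use one dilution series for both conditions on the same plate, with norepinephrine at about 0.2 and 5 to 10 times Km.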